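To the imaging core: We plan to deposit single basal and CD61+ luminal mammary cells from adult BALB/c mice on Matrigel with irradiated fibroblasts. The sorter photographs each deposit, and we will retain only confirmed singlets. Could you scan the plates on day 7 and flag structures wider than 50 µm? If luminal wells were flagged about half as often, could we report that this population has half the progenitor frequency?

Thanks for the request. Doublets would be the usual concern, but your deposit photographs deal with those. I am more troubled by the fixed threshold, which rejects wells without any independent look at them. When some real positives fall short of a criterion, the losses pile up in their class, however evenly it is applied. Drug chemists meet this when they accept a binding site only if excess drug blocks its labelling by a probe. Real sites for weak, greasy drugs can fail, possibly because the probe binds more tightly.

Your vulnerable class is the luminal clone, which tends to be small. Scoring by sight misses roughly half the productive luminal wells in this system, while doing reasonably for basal ones. You could therefore report a twofold deficit in progenitors where none exists.

We can take the images, but please keep the plates unfixed and harvest every retained well, flagged or not. Use 5 mg/ml dispase for 60–90 minutes at 37°C, then 0.25% trypsin/EDTA for 3–4 minutes. Replate each into its own adherent colony assay, using the whole harvest for small or invisible clones. After 6–7 days, take frequency from the proportion of wells giving epithelial colonies, and present colonies per clone as a separate measurement.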